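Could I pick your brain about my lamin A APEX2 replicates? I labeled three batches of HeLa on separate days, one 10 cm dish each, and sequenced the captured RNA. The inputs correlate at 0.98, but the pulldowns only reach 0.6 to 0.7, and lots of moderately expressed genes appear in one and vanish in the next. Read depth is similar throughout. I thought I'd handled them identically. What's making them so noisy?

Most likely, too few captured molecules are reaching library prep. Moderately expressed genes dropping in and out while inputs agree is typical of a sampling bottleneck, and deeper sequencing won't fix it.

Check duplication rates, or UMI counts if you have them, and view a few erratic genes in a browser. Stacks of identical reads with gaps between them would confirm low complexity. In that case, pool three or four dishes per replicate, use biotin-aniline if you're on biotin-phenol, and choose a picogram-input kit with UMIs. Use random priming, since much lamina-proximal RNA is incompletely processed and poly(A) selection loses material. Also try biotin-aniline at 5 mM, since the usual 0.5 mM limits yield. The gain in HeLa is uncertain, so check by qPCR that target recovery rises while enrichment over a mitochondrial transcript holds. Avoid 5 mM biotin-phenol, which captures more off-target RNA.

If complexity is good, suspect variable labeling or bead background. Weak labeling lets nonspecific RNA dominate, so the worst replicate will tend to resemble its input. A streptavidin dot blot of leftover total RNA will compare the three days. Use freshly diluted peroxide, time the minute exactly, match confluence, and do all captures together with a no-peroxide control.

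Before relabeling, split one leftover RNA sample into two pulldowns and run qPCR on several erratic genes. Disagreement places the noise at capture or later, while agreement points to library prep or the labeling day. Your existing data may still support conclusions about abundant transcripts enriched in all three replicates.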